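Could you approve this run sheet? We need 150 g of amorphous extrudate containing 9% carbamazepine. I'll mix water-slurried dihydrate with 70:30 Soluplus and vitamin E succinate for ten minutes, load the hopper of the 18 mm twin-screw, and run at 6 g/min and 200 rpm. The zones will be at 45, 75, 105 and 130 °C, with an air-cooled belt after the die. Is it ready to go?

What catches my eye is that everything climbs one temperature ramp together. That makes a race between the decay of any temporary state and the softening of the material meant to trap it. If decay comes first, the opportunity is gone.

Your drug will dehydrate around the second zone, probably into a disordered, readily dissolved solid. It is likely to recrystallize on passing 85–90 °C, with the Soluplus still too stiff to absorb it. Expect residual crystals, just as if you had started with anhydrous drug.

Please rewrite the sheet for two feeders. Send Soluplus and vitamin E succinate alone through two kneading blocks at 140 °C, then cool the melt, with the drug port, later zones and die at 60 °C. Probe it on arrival, since it may be 5–10 °C warmer. Keep the dihydrate from drying out, and add it at that port, followed at once by a 90° kneading block and then long-pitch conveying elements. Your throughput and screw speed can stay, with about a minute from port to die.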